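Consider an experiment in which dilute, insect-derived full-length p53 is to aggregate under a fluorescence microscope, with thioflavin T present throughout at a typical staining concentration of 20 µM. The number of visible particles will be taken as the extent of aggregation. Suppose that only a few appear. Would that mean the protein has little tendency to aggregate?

A particle is counted only if it both forms and is detected, and here the dye is present for both events. We can therefore write

count = N(g) × f(r),

where N is the number formed at dye concentration g, and f is the fraction detected at reading concentration r.

For this p53, 10 or 20 µM ThT lowers the product, so a sparse field does not establish a weak tendency to aggregate. Hindered growth might lower N, while background or quenching might lower f.

To compare N, we must equalize f. Grow solvent-matched samples at g = 0, 1 and 20 µM, and image the dyed ones. Wash all identically, restain at r = 1 µM, and image promptly. Provided the g = 0 aggregates are clearly visible, dividing each count by theirs estimates N(g)/N(0).

A ratio below one points to inhibition. A ratio near one, in a sample that initially looked weaker than the 1 µM sample, points to impaired detection. A usable dose gives both readable initial images and a ratio near one. For this protein 1 µM does both, so repeat the measurement there.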